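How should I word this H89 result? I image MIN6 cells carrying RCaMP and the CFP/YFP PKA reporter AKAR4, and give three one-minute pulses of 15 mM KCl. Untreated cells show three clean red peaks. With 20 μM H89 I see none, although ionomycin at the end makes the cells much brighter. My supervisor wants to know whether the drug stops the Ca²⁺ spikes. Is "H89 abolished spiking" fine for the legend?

Best answer: Not yet, because MIN6 cells can keep spiking in H89 while RCaMP shows nothing. Occupancy is roughly Cⁿ/(Kdⁿ + Cⁿ), where C is free Ca²⁺. Taking n as 2, a rise from 50 to 150 nM spans about 2% of an early RCaMP's range (Kd near 1 μM), but 40% of YC-Nano50's (about 50 nM). Ionomycin only proves that you can see a huge rise.

Transfect sister dishes with YC-Nano50 plus RCaMP. Leave out AKAR4, which uses the same colors as YC-Nano50. Repeat your pulses with and without H89, adding it beforehand and keeping it in every wash. Normalize the background-subtracted yellow/cyan ratio and red intensity to baseline, and make sure both follow every untreated pulse. Then count reversible, pulse-locked YC-Nano50 rises larger than those from buffer-only exchanges.

If only YC-Nano50 responds, write "Spikes persisted in parallel cells but were not detected by RCaMP." Don't call them unchanged, since this sensor saturates easily. If both stay flat, rule out resting saturation of YC-Nano50 before writing "no detectable spikes."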